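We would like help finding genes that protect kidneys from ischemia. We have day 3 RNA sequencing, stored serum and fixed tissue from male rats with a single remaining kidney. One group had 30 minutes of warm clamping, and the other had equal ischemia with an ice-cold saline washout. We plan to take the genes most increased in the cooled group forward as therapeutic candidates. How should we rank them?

Establish which group is healthier before ranking anything. Saline washout can worsen and prolong injury, while briefly clamped, blood-filled kidneys are usually recovering by day 3. Your supposed protective genes could therefore be damage responses. This finding has limited support and varies among labs, so check creatinine in your serum and score necrosis blind. To study protection by cooling, add histidine-tryptophan-ketoglutarate preservation solution at 4 and 15 °C, since its benefit improves with cold whereas saline harms similarly at both. Then prioritize genes associated with measured recovery, and test them for causality.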